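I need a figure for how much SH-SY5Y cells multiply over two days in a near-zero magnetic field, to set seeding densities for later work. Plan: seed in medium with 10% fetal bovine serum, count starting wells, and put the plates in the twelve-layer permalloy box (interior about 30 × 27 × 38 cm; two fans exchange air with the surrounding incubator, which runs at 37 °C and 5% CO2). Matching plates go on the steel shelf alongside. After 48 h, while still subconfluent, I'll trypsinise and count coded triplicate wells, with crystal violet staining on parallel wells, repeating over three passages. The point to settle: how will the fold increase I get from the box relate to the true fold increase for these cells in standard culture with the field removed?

The fold increase from the box should match the true value for standard culture without the field, within ordinary counting and passage variation. It can be used directly to set seeding densities.

A closed metal box could develop its own temperature, CO2 level or humidity, but that would require poor air exchange or an appreciable heat source. This one holds only about 31 litres, and two small fans would replace that volume roughly once a minute or faster, even with restricted vents. The cells therefore sit in the same warm, humid, 5% CO2 air as those on the shelf. A watt or two of fan heat is carried off into the regulated incubator, and any lag after the door opens is brief compared with 48 h.

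Starting counts give a measured baseline, subconfluence avoids a growth ceiling, and coding guards against counting bias. Divide the final count by the starting count for each passage, average the three values, and divide the desired 48 h cell number by that figure to get the starting number.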